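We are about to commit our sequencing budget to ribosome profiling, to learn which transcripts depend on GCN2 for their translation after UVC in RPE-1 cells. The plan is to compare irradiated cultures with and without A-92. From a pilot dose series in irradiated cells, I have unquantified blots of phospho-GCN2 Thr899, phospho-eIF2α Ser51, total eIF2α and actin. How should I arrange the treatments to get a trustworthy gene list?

Your list depends above all on the A-92 dose, and you should set that from phospho-eIF2α. The drug can block this phosphorylation while leaving Thr899 largely unchanged. If you escalate until Thr899 fades, the compound may raise phospho-eIF2α itself. Real GCN2 targets could then appear unaffected, while drug-induced changes enter your list.

1. Repeat the pilot with unirradiated partners, because your present blots cannot separate weak inhibition from drug stress. Cover vehicle and doubling doses from 1.25 to 20 µM, using exactly the exposure and harvest time intended for profiling.

2. Probe Ser51, total eIF2α and actin. Use Thr899 only to confirm that UVC activated the kinase.

3. Work out R, the phosphorylated signal divided by total eIF2α. The share of the response left at each dose is (R for UVC plus drug − R for vehicle only) / (R for UVC plus vehicle − R for vehicle only).

4. Adopt the smallest dose that leaves almost none and does not elevate R without UVC. A persistent Thr899 band does not mean it failed. Do not add extra for safety, as a few-fold excess may send Ser51 back up.

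5. Test that dose beside GCN2 knockout or knockdown, looking for similar suppression and phenotype. Reports from different labs are mixed, so establish this in RPE-1 before making libraries. If other eIF2α kinases contribute, your target is the level in irradiated GCN2-deficient cells.

6. Profile replicated cultures in four groups: vehicle, drug, UVC plus vehicle, and UVC plus drug. Collect matched RNA-seq samples and save lysate to verify Ser51 in each batch.

7. Identify transcripts whose UVC-induced change in translation efficiency is altered by the drug, and validate the important ones genetically.

Expect some translational repression to remain. Part of the UV-induced arrest persists after GCN2 depletion, so it is no reason to increase the dose.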